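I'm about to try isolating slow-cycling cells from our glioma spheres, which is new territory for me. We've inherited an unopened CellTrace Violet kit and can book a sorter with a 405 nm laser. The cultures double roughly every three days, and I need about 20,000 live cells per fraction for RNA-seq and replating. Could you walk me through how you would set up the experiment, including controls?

I'd label once, chase for about 12 days (four doublings), and sort the brightest cells against a dim fraction. Run a small pilot first to check toxicity and separation.

Dissociate to single cells and dissolve one vial in 20 µl DMSO for a 5 mM stock. Stain two million cells at one million per ml in protein-free PBS for 20 minutes at 37°C, starting at 5 µM and also piloting 1 and 2.5 µM. Quench for five minutes with five volumes of medium containing 1% BSA, avoiding serum because it promotes differentiation. Spin, replate and passage as usual.

Check for a tight, bright peak at 24 hours, after the initial dye loss, then sample every three days with identical settings. Include unstained cells, a DMSO growth control, single-color controls and, ideally, labeled cells arrested with mitomycin C as an undivided reference.

Sort with a 100 µm nozzle and a far-red viability dye, since DAPI overlaps with Violet. Exclude doublets carefully because they mimic label retention. Collect the top 2 to 5% and a dim comparison fraction. Three million live cells gives 60,000 in a 2% gate before losses.

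Collect into lysis buffer for RNA and medium for replating, using at least three independent labelings. Confirm that the bright cells regrow spheres, as senescent cells also retain dye.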